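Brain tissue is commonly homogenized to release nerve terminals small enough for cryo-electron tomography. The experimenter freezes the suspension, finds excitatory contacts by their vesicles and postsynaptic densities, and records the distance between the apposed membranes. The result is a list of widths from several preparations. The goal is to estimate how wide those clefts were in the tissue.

First sort the contacts by whether the postsynaptic membrane closes into a sealed compartment or ends as an open patch, setting doubtful ones aside. The reason lies in how they form.

Homogenization tears the postsynaptic cell, and the attached fragment either reseals or stays open. Adhesion holds both kinds together without guaranteeing their spacing. Sealed contacts tend to remain near the intact 31 nm, whereas open ones can sit about 30% farther apart with a normal-looking density.

Let S and O be the class means, and f the open fraction. Averaging everything gives

M = (1 − f)S + fO = S + f(O − S).

Taking S ≈ 32 nm and O ≈ 40 nm yields M ≈ 32 + 8f. The overall mean thus depends on how the tissue broke. To remove that dependence, report S and O individually and use S as the internal control.

These inputs are provisional and may vary with protocol. Calculate O − S in each of your preparations, and compare S with intact synapses before calling it native.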